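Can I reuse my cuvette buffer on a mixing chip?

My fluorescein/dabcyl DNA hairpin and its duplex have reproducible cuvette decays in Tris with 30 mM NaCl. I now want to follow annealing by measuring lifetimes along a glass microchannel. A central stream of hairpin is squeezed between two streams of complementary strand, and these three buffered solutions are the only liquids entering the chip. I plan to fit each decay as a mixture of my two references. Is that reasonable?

Yes, keep your 30 mM buffer and use your references. Starting at 150 mM NaCl is advisable for hairpins in perfluorodecalin/perfluorooctanol droplets, where low salt can distort decays, apparently through the oil–water interface. Your streams are all aqueous, so that interface is absent, and adding salt could needlessly change the annealing rate.

Record the instrument response on the chip and run your usual hairpin-only control. Then fit F = (1−α)F_start + αF_product, convolved with that response, holding the normalised references fixed to obtain the duplex fraction α at each position.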